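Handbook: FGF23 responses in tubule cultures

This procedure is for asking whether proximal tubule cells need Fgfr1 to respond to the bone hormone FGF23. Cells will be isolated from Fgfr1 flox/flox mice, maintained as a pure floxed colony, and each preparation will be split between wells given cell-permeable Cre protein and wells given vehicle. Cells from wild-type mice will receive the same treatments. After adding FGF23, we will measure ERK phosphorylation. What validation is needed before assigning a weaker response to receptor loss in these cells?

A hasty report on a kidney knockout can credit the kidney with a short body or altered bone density when nobody has examined the spine. That risk arises in animals carrying a driver. Fgfr1 knockouts made with γGT-Cre often have unexplained tail and vertebral malformations, and there is slim evidence of excision in spine although long bone is negative.

Here, Cre first meets the cells in a dish. The donors never carried it, and the readout involves no skeleton, so ordinary culture validation is enough.

1. Run excision PCR on treated and vehicle wells from each preparation, because Cre uptake can vary.
2. Confirm that Fgfr1 transcript or protein has fallen, since existing receptor can outlast the gene.
3. Compare FGF23 responses within each preparation, so that differences between donors cancel.
4. Make the same comparison in the wild-type cells, which reveals effects of the Cre treatment itself.

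Donor radiographs and spinal PCR are unnecessary. If deletion is confirmed and only the Cre-treated floxed cells respond less, attribute the change to loss of Fgfr1.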